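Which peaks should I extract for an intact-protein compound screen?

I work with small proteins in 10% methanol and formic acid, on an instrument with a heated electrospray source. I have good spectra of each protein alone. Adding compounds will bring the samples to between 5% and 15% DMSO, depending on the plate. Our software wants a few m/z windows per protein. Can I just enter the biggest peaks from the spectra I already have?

Best answer: Copying those peaks could make you report protein loss or ion suppression when the signal has only moved to higher m/z. In your range, DMSO can reduce charge even on a protein that acid has already unfolded. Allow for about two or three fewer charges near 15%. Being slow to evaporate does not make it a dependable supercharger. The suggested reason is that moderate amounts compact the chain, while substantial unfolding takes around 30% or more.

The most important thing is to pick peaks at the DMSO level you will really spray.

1. Make a first guess. At 10–15% DMSO, multiply your present average charge by 0.85–0.9, and centre there if you cannot measure yet.
2. Infuse protein in the exact sample solvent, using your final source settings and a scan wide enough for the whole envelope.
3. Because your plates differ, map the range. Tee a constant protein flow into DMSO-containing and diluent streams, and vary their ratio while holding total flow steady. Around forty one-second steps can be enough. Correct for dilution and travel time to the source, and flush between runs, since DMSO lingers in tubing.
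4. At each plate's concentration, compute average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Pick the adjacent states with the greatest total intensity. The mean need not coincide with the tallest peak.
5. Enter m/z = M/z + 1.007. Use the average mass, leaving out any cofactor that acid releases.
6. Confirm that the tallest peak is included and that sliding the selection one charge either way does not raise the total.
7. Rerun protein without DMSO to look for carryover.

Not every lab sees this drop, so let step 2 overrule my estimate. Start from fresh measurements for native buffers, unheated nanospray, much larger proteins or more than 15% DMSO.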